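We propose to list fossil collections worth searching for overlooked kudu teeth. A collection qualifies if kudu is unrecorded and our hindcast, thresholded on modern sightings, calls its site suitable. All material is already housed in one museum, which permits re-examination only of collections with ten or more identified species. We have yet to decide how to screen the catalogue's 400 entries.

Reviewers will ask about excavation permits, but everything is already in drawers.

Screening by species count gave me more pause, because discarding records can leave an unrepresentative remainder. Rich fossil sites may crowd into predicted-suitable country, so that filtering lowers specificity, the true skill statistic and AUC while raising sensitivity and precision. Your catalogue could well be skewed like that.

It only misleads, however, when the survivors are pooled into a claim about the whole. You are deciding collection by collection, and the poorer ones cannot be opened anyway. Removing them changes no eligible site's prediction. Simply drop entries below ten species, look up the predictions for the rest, and list the suitable ones that lack kudu.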